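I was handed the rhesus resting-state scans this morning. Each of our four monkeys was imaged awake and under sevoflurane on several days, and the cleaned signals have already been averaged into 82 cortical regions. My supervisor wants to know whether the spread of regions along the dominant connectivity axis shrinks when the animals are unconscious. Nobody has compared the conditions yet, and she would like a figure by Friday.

What would a null mean here? Under the customary 10% density and normalized angle kernel, it would mean little, because those settings can overlook contraction on an atlas this coarse. I need to plan alternatives before looking.

I'll commit to diffusion embedding with cosine at 10% density as primary. Beside it go normalized angle runs at 10%, 50% and 90% density. Alpha can stay at 0.5, since changing it is unlikely to teach me much.

Cosine could fragment a sparse graph and inflate the range, so I'll count connected components and look for eigenvalues near one. If any scan fails, all scans get a higher density.

Then I'll take maximum minus minimum on the first gradient and compare states within each setting, accounting for repeated scans of each monkey. Friday's figure will show every standardized effect, so we can see whether the signs agree. I'll check the second gradient as well.

The support for cosine is thin, so I won't call it the best kernel, and I won't switch primaries for a nicer p-value.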